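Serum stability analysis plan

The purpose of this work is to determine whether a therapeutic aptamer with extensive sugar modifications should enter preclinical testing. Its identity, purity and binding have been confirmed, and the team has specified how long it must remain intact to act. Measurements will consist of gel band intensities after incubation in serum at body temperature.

The candidate will be judged against a clinically validated aptamer across several sera. An absolute cutoff in one pool is unreliable because half-lives can vary more than tenfold with the serum source. Highly active serum can fail a successful drug's oligonucleotide, whereas mild serum makes unequal molecules look alike.

Materials. We will keep a minimum of three independent human sera separate, excluding heat-inactivated products. Serum from the intended animal species will be evaluated on its own. The standard will be a chemically similar molecule such as pegaptanib's oligonucleotide, sharing the candidate's PEG status and, if possible, terminal protection. Unmodified RNA is too labile for this role.

Screening. Degradation of the standard will establish the order of serum activity. Portions of the most active serum will be banked for later candidates.

Incubation. Candidate and standard will run side by side in all sera at 37 °C, at the same concentration and serum fraction. Baseline tubes will receive aptamer after quenching. Further samples will be stopped at 5, 15 and 30 minutes, then 1, 2, 4, 8 and 24 hours, with timing revised to place several points around each half-life.

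Calculation. Full-length fractions from denaturing PAGE will be fitted to exp(−kt), giving t½ = 0.693/k. Curves ending above 50% will yield lower bounds only. The candidate-to-standard half-life ratio will be tabulated serum by serum. If neither degrades, ranking will await a more active serum.

Decision. Development continues if the candidate performs at least as well as the standard in active serum and meets its required duration in ordinary sera. Consistent inferiority means redesign, without relying on PEG as a remedy. We will verify binding of surviving material and replicate borderline findings independently.

Limitations. The timing and decision rule have not been validated, and the prevalence of highly active sera is unknown. Outlasting an ocular drug does not demonstrate systemic suitability. Circulation time must be determined in vivo, and local delivery would require testing the relevant fluid.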